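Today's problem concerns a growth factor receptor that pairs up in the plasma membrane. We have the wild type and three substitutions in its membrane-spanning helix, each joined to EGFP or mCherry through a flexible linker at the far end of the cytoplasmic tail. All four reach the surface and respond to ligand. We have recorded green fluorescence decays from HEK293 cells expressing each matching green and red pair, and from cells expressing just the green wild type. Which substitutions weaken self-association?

Most people would first compare every pair with the green wild type. But a distant point mutation can come with a shift in the donor's unquenched lifetime as large as the FRET effect itself, even when trafficking and signaling are normal. A longer baseline hides real transfer, and a shorter one exaggerates it. We don't know why or how often this happens, so we measure every baseline.

First, in every session, transfect each variant as donor alone and as donor plus matching acceptor. That makes eight transfections, plus a non-interacting membrane control for crowding. This step matters most.

Second, compare the donor-only lifetimes in the same compartment with the same settings. If one differs beyond replicate scatter, verify the construct and record its emission spectrum. A shifted spectrum means revisiting crosstalk, detection corrections and the Förster radius.

Third, calculate E = 1 − τDA/τD, where τDA is that variant's amplitude-weighted lifetime with acceptor and τD is its own without. Negative values suggest a mismatched reference.

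Fourth, titrate donor to acceptor from about 1:1 to 1:40. Measure actual expression, keep surface density low, and compare with the crowding control.

Fifth, to examine assembly size, pool membrane photons, because per-cell averages won't do. Divide each variant's normalized decay with acceptor by its own donor-only decay. Fit this ratio to (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), where xᵢ is the fraction of donors transferring at rate kᵢ. Account for the instrument response, and add components only as residuals require. The plateau estimates the fraction without detectable FRET.

Sixth, plot the active donors' efficiency, Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, against acceptor fraction. Pure dimers give a roughly flat line, while a rise suggests larger oligomers if crowding is excluded. A mutant with less FRET may therefore still dimerize.

Finally, check by co-immunoprecipitation, and remember that exact stoichiometry depends on your model.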